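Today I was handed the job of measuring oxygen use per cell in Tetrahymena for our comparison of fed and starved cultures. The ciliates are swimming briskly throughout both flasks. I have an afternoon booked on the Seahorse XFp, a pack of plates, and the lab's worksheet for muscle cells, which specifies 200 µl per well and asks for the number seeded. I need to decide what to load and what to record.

My ciliates will roam through 200 µl while the instrument reads only 2 µl, so the worksheet would understate per-cell respiration about 100-fold. They can stay free if I concentrate them enough for that 1% to register.

Mouse sperm manage at eight million per well because mixing replaces the oxygen between readings. My cells are far larger, so I will titrate much lower numbers, looking for steady rates, full oxygen recovery and even dispersal.

Afterward I will mix and count each well, then divide its rate by (cells per µl × 2 µl).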